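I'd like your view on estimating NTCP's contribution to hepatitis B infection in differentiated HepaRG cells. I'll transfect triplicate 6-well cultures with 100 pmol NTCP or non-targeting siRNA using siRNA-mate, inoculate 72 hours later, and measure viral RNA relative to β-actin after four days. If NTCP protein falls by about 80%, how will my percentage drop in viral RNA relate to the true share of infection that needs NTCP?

An 80% knockdown leaves a fifth of the NTCP, either spread across the cells or concentrated in those that escaped transfection, and that remainder still admits virus. If entry is proportional to receptor, completely NTCP-dependent infection would fall by about 80%. If the cells have receptor to spare, it would fall by less.

Could the targeting siRNA exaggerate the drop by killing cells or slowing growth? Differentiated HepaRG cultures barely divide, and losing cells removes β-actin along with viral RNA. It would take selective damage to the hepatocyte-like cells, beyond the transfection stress both arms share, to shift the ratio much, and nothing here suggests that.

So residual receptor is what governs the interpretation. A 60% drop would imply 75% dependence if entry were proportional, but it would also fit total dependence with some spare receptor, so dividing by 0.8 isn't a reliable correction. Expect your percentage drop to underestimate the share of infection that needs NTCP, and report it as an approximate lower bound.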